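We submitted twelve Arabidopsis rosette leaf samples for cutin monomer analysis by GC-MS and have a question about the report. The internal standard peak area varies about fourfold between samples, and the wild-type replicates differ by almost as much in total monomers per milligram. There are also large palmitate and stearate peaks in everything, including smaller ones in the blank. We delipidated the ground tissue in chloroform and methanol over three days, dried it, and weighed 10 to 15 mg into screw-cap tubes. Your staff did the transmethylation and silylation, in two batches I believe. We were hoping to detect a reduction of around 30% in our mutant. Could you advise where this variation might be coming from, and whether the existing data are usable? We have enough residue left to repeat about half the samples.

Our preparation is the first suspect, particularly uneven extraction or silylation between batches. An internal standard added at the start should correct simple losses, so we should check when it went in and plot its area and the normalised totals by batch. Reinjecting high and low samples, then resilylating them, would separate injection problems from incomplete derivatisation.

The palmitate and stearate probably combine background contamination with leftover membrane lipid. Please exclude them and compare only cutin markers, especially the C18:2 dicarboxylic acid. If wild types then agree within about 15%, the data may be usable. As they stand, they cannot resolve 30%.

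Please hold your residue until those checks are done. Then delipidate it again, dry to constant weight, and send three samples per genotype for a single batch with a blank.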